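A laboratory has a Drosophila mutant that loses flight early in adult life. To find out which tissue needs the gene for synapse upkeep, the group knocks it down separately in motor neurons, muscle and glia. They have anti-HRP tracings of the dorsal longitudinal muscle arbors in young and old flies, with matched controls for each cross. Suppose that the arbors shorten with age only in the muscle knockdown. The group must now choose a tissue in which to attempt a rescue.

The usual approach is to choose the tissue whose knockdown shortens the arbor, but this mistakes the amount of nerve membrane for the condition of its synapses.

Question 1. Can the group rule out neurons and glia?

No. HRP staining persists on branches with deteriorating synapses, and such branches often keep their length or grow. The direction depends on genetic background and on the perturbation. Even a mutant allele and a knockdown of one gene can move length in opposite directions. Muscle remains a candidate, but either of the other crosses could have worse synaptic damage.

Question 2. What should they measure before choosing?

They should measure how many boutons, as a percentage, retain Synapsin on the presynaptic side and dPak on the postsynaptic side. First, they stain every cross and control at both ages for these proteins and HRP, allowing 48 hours at 4°C for the primaries. Next, they image an identical volume, such as thirty 1 µm sections from the anterior face of fiber D at 63× and 2.5× zoom. They trace neurites and locate boutons using only HRP, so that boutons lacking a marker still count. With cutoffs fixed from young controls, each marker's score is 100 × positive boutons / all boutons. Finally, they calculate 1,000 × boutons / length in µm and list the raw counts beside this density, because added length is enough to lower it.

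Question 3. What would justify a rescue attempt in a particular tissue?

Its knockdown should lose markers faster than its matched control, as shown by a genotype-by-age interaction. Length gets a two-sided test and serves as description. Thus, glia would qualify if that cross showed excess marker loss on growing arbors, and more than one tissue might qualify. Flight should be scored at both ages, since depleted boutons do not guarantee impaired function. Evidence on how particular knockdowns behave is limited, so a small trial run should guide the number of flies.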